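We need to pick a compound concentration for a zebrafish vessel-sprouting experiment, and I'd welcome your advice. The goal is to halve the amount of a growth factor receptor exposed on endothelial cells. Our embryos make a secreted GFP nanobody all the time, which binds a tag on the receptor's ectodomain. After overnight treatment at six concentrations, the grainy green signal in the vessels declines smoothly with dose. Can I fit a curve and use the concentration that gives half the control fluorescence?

That concentration might leave surface receptor unchanged or even increased. Your probe is carried into cells around the clock, and the grains may be vesicles that stay fluorescent despite acidification and breakdown. An endocytosis inhibitor could give the same falling curve.

Begin with untreated embryos. Add up the granular and smooth membrane fluorescence separately, and identify the grains using Rab7 and AP-2 markers. Total fluorescence at steady state equals S(1 + kT), with S the surface signal, k the uptake rate constant and T the effective lifetime of internal fluorescence. If three-quarters of the signal is internal, abolishing uptake while doubling S would give exactly your target of half brightness.

Next, count grains at each dose. Losing them along with intensity should make you suspect reduced uptake. Check receptor expression with a cytoplasmic red tag, and verify that treatment spares nanobody secretion.

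Support for this behavior is limited to one worm receptor, so measure the split in your fish. If the internal share is substantial, choose your dose using a surface-selective reporter such as extracellular pHluorin.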